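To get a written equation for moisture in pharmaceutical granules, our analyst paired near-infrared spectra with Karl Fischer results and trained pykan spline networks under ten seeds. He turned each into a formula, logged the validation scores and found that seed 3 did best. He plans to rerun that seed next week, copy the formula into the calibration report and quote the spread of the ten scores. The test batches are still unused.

One conversion per seed is the customary design, but it mixes differences between networks with variation in conversion itself. Even if next week's network score matches to six decimals, seed 3 could yield a different, possibly worthless formula.

He should rerun seed 3, the worst seed and at least one other about six times each, using both the same process and new ones. He must confirm that each network recurs and keep every formula as it is produced. Before each conversion he should pass all calibration spectra through the pruned model, and afterwards tune the constants together for about 200 steps without the sparsity penalty.

Alongside validation accuracy and term count, he needs each formula's fidelity to its network: 1 − Σ(formula − network)²/Σ(network − mean network)², calculated on validation predictions. Anything below about 0.5 fails, although this lightly supported cutoff only screens out collapses.

He should select a saved formula, then test it. The report needs its coefficients, seed and test score, with medians, ranges and failure counts within seeds shown apart from those between seeds.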